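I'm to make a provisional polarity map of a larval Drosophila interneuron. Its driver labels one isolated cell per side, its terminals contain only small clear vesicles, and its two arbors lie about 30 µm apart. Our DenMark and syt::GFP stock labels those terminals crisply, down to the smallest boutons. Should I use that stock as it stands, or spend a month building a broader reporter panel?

Most people would ask about confusing branches from neighbouring cells, but this driver leaves each cell isolated.

I do pause at trusting a blank in one place because of a signal in another. That goes wrong when the two places hold different forms of the target and the probe sees only one. In peptidergic neurons, bright syt::GFP probably comes largely from dense-core vesicles, so it can't vouch for the absence of clear-vesicle synapses on a DenMark-rich arbor.

But that false reassurance needs a peptide pool to supply the brightness, and these terminals have only clear vesicles. Their labelling already shows that the reporter finds the very kind I would be seeking on the other arbor, even in small boutons.

I'll use the existing stock, image both arbors at the same settings, and mark DenMark-only branches as likely input and syt::GFP puncta as likely output.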